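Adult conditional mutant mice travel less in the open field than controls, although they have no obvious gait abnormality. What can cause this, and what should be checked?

The likeliest causes are greater anxiety-like behavior or less drive to explore, although a normal-looking gait does not exclude a motor deficit. First confirm that the difference holds against same-sex littermates tested in interleaved order, and that the tracks match the videos. Then reanalyze in one-minute bins, separating time spent moving from speed while moving.

- Anxiety tends to produce early freezing and center avoidance with normal running speed. Try dim light (about 20 to 30 lux) after several days of handling, and confirm with an elevated plus maze.
- Reduced exploration or arousal gives fewer movement bouts without center avoidance. Check rearing and wheel running. A normal start with a steep decline suggests faster habituation or fatigue.
- Subtle weakness or slowness lowers speed while moving. Check grip strength, rotarod and beam crossing.
- Illness, obesity or seizures can also suppress activity, so weigh and examine the mice and watch for behavioral arrests.
- Cre or tamoxifen can have effects of their own. Include Cre-only controls and match any dosing.

The most useful single follow-up is 48 to 72 hours of home-cage recording after acclimation. Normal activity there points to a response to novelty, whereas low activity in both settings suggests a motor, arousal or health problem. If it remains unexplained, check for recombination outside your intended cells, including germline deletion. For example, the layer 5 driver Rbp4-Cre also recombines in liver, so using it to activate MEK1 enlarges the liver, which might itself reduce activity. With that driver and a growth-regulating allele, compare liver-to-body weight ratios with littermates.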